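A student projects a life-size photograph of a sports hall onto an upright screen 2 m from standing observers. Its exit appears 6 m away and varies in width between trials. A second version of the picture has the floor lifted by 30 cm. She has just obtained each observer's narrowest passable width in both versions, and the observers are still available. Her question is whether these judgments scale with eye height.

Measure each observer's subjective eye height in both pictures, and report the resulting ratio alongside the geometric one.

Question 1. Why is subtracting 30 cm from camera height insufficient?

Answer. It presumes that perceived eye level stays at the vanishing point. That level may start far away and then rise with the floor, offsetting up to about half the lift. Widths would then shrink less than geometry predicts, mimicking a scaling failure.

Question 2. How does she obtain the measurement?

Answer. Keeping stance and viewing geometry identical and exit width fixed, she has observers position a thin horizontal line at eye level. She averages six to ten attempts per picture, balancing top and bottom starts, randomizing order and including a blank control. If the average lies h above that picture's exit base on the screen, H = h × 6/2.

Question 3. What would support scaling?

Answer. Critical width divided by H should hold steady within observers, and proportional width change divided by proportional height change should approach one. She should run both checks for both heights, with confidence intervals, because evidence for the subjective version remains modest.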